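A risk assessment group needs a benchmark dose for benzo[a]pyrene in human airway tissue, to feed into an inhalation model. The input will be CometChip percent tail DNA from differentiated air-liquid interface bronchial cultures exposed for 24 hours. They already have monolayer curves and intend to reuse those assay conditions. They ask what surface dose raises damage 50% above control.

First retitrate the repair inhibitors downward, around 0.25 mM hydroxyurea with 2.5 µM cytarabine, because they shape the curve being fitted.

Adducts become visible when these drugs stall excision repair and leave breaks. If the response is approximately B + kD, with background B, slope k and dose D, the requested benchmark is 0.5B/k. Omitting inhibitors shrinks k toward zero. The monolayer recipe of 1 mM with 10 µM raises B in differentiated tissue and leaves less range for a response. Either choice can inflate the benchmark, making the chemical look safer.

Therefore, supply 0, 0.125, 0.25, 0.5 or 1 mM hydroxyurea basally throughout exposure, in 100-fold molar excess over cytarabine. Cross each with apical vehicle and 0.57 µg/cm² benzo[a]pyrene. Select a noncytotoxic pair that preserves the response and holds B to 20–30% at most. This pilot matters because the suggested pair is provisional.

Then collect curves over 0.04–1.14 µg/cm² with and without inhibitors. Fit the inhibited curve using its own control, exclude cytotoxic doses, and report the inhibitor concentrations beside the benchmark.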